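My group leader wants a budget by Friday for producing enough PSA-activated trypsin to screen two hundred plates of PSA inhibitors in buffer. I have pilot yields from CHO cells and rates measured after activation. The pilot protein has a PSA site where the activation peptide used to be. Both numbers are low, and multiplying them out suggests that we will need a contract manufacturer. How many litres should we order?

The volume is the total activity required divided by the product of milligrams per litre and activity per milligram. Both terms in that denominator may be needlessly small, because the pilot lacks trypsinogen's acidic propeptide. Specific activity alone could be about fourfold too low, and weaker expression would inflate the order further. Scaling up now could mean paying for a cloning decision.

First I want a small batch built as signal peptide, full native propeptide, our existing PSA site, mature trypsin and C-terminal tag. PSA should release the same mature enzyme, which I will confirm by N-terminal sequencing. I will grow it alongside the pilot, measure the two yields, and compare specific activities at the activation plateau. Untreated controls will give me the signal window, as activated Vmax over untreated Vmax. Our defined buffer contains no enterokinase, so the restored segment is acceptable.

I cannot budget on an assumed improvement, since experience with this design is limited and the yield gain has no reliable figure. Friday's request will cover the comparison, and its measurements will set the litres.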